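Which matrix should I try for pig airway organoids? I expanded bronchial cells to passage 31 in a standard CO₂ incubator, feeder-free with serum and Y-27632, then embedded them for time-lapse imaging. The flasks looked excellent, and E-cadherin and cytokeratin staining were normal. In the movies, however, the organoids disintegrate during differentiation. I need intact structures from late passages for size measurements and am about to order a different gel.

Suspect the oxygen used during expansion before replacing the gel. Prolonged growth at ambient oxygen leaves these cells looking normal, but their organoids almost always break up. Lowering oxygen after embedding will not rescue them.

Start a fresh isolate and maintain it at 2% O₂ throughout passaging. Switch to ambient oxygen for organoid differentiation, keeping Y-27632 in the medium. Support for this comes from only one laboratory, so film a pilot batch at your working passage and judge it by whether the organoids stay whole.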